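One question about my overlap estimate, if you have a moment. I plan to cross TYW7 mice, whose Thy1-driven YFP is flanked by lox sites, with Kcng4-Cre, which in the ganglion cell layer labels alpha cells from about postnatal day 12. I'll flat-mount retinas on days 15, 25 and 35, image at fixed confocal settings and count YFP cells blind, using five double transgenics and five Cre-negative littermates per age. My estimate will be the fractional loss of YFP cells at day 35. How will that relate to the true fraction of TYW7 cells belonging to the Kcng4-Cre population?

Cre removes the gene but leaves existing YFP behind, so a recombined cell stays visible for a while, which would make you underestimate overlap. How long, though? YFP turns over on a scale of roughly days, and day 35 is about three weeks after Cre comes on. Even a three-day half-life would leave only around one percent. Day 15 may well understate the loss, but day 35 should be clear of that lag, and similar losses at days 25 and 35 would confirm the plateau. Your littermates account for age-related changes in Thy1 expression.

So one minus the ratio of double-transgenic to control counts should closely estimate the true fraction, within mouse-to-mouse sampling error.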